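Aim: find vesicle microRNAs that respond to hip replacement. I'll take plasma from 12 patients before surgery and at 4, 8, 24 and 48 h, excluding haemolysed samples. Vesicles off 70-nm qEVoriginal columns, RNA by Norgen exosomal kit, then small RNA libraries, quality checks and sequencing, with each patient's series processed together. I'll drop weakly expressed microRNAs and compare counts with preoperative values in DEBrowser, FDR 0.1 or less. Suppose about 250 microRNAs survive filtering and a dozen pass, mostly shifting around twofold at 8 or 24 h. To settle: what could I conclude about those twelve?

I could conclude that the twelve are credible candidates whose relative abundance in the plasma vesicle fraction changes after hip replacement, mostly by about twofold within the first day. At an FDR of 0.1, I should allow for roughly one false discovery, possibly a few, without knowing which.

The same patients supply the baseline and later samples, so stable differences between people cannot create the shifts. Processing each series together keeps batch from tracking time point, and excluding haemolysed plasma removes the main source of spurious red cell microRNAs. Dropping weakly expressed species removes those most likely to double through counting noise.

Could blood loss and intravenous fluids produce the pattern just by diluting the plasma? Dilution lowers all vesicle microRNAs together, probably by a few tens of percent at most, and library normalisation removes a shared change. To mislead me, it would have to act selectively on a dozen species, which simple dilution does not do. With only about 5% of the 250 detectably moving, the normalisation's assumption that most are stable also looks reasonable. Dilution therefore doesn't change my reading.

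The response is to the whole procedure, including anaesthesia, medication and early recovery, which fits my aim. The counts do not identify the tissue of origin or a function, and the fold changes are probably a little generous because these microRNAs were selected for passing a threshold.

I'll report each of the twelve with its direction, fold change, adjusted P value and individual patient trajectories, stating that the FDR applies to each comparison with baseline. Those moving the same way in most patients and at adjacent time points will go first into RT-qPCR confirmation in a new group.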